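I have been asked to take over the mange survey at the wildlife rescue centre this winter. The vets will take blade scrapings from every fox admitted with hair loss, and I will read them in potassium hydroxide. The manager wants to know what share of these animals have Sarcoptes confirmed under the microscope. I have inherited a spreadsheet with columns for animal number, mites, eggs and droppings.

What will actually reach my slides? A blade can chop these mites, and hatched eggs leave broken cases. A lone leg fits none of my columns, so I could search everywhere and still enter a negative. I will add one column for mite pieces (mouthparts, body portions, legs) and another for broken shells (split, halved or in scraps), and learn both from photographs first. In human scabies, ignoring such remains may cost up to a third of positives. I cannot assume that for foxes, so I will report positivity both with and without them.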